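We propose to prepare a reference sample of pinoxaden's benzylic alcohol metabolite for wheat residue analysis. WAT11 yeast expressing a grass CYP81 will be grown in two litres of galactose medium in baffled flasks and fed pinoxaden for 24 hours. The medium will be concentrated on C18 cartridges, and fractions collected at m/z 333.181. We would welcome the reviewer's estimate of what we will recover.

The compound you want lies partway along a reaction sequence, yet it will sit in an active culture until harvest. Under those circumstances material tends to collect beyond the first step that cannot be reversed. Your alcohol can exchange with its aldehyde, but oxidation to the acid drains both, so yeast's aldehyde reductases offer no assurance. I expect you to recover little or no alcohol, while the collector sends the actual product to waste.

Day-long CYP81 cultures characteristically give the carboxylic acid from pinoxaden. Whether the P450 or host dehydrogenases finish the oxidation is unknown.

Before committing two litres, sample a small culture at 1, 3, 6 and 24 hours. Follow the alcohol at 333.181, the aldehyde at 331.165 and the acid at 347.160, against an empty-vector control, and confirm identities by fragmentation. Even the acid peak is likely to be small. This should reveal any early harvest window, though there may be none. If no product appears, try microsomes before rejecting the enzyme, since either format can miss activity that the other finds. Make the scale-up conditional on actually seeing the alcohol.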